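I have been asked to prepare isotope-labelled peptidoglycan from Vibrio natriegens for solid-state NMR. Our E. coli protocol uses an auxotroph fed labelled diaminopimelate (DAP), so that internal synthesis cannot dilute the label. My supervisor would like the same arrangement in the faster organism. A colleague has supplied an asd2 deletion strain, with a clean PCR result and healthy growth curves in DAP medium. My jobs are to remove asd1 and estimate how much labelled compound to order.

Those healthy curves come from cells that still have asd1 and make their own DAP. They don't show that any supplement gets in. In V. natriegens, fed DAP seems not to compensate for a complete block, and if poor import is the reason, both my knockout and the labelling scheme are in trouble.

Simply attempting the deletion could leave me with no mutants and no explanation. I'll first provide a tightly regulated asd copy on a compatible plasmid, recoded to remove the guide target and carrying none of the homology arms. With expression on and both plasmids selected, I'll delete chromosomal asd1, then check both loci using outside primers and sequencing.

Next I'll turn expression off and follow growth over a range of unlabelled DAP concentrations, adding lysine, threonine and methionine throughout. An expressing culture should grow, and a shutoff culture without DAP should stop once residual enzyme is diluted. If it keeps going, my promoter probably leaks.

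The doubt stems from unsuccessful strain building in one background, so this direct test is worthwhile. I'll order label only if DAP supports sustained growth. Otherwise, I'll propose uniform labelling from glucose.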